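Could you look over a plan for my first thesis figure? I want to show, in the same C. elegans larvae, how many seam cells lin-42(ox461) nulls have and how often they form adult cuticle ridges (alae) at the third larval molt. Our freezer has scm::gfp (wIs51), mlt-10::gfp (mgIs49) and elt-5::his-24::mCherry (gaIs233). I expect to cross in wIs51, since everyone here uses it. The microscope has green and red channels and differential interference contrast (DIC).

Cross in gaIs233 for this figure. Practically all ox461 larvae make precocious alae, and they still do with that marker. With wIs51 hardly any do, and with mgIs49 only around a quarter do, so either green reporter would make a strong defect look weak.

Your cell counts would give you no warning. These nulls have the normal 16 or so seam cells per side with either wIs51 or gaIs233, which is why wIs51 remains fine for work that involves only counting.

Hatch the new strain thinly onto OP50 at 20°C, with plenty of lawn to spare, because starved animals can lose the defect too. Select at least 20 at the third molt, going by vulval invagination instead of hours since hatching. Count seam nuclei in the red channel, then switch to DIC and note whether the alae are absent, partial or complete.

A slight effect of gaIs233 on ridge completeness hasn't been ruled out, so save an unmarked sibling line for any precise claim about that. Take the cell counts and the alae frequency from the red strain.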